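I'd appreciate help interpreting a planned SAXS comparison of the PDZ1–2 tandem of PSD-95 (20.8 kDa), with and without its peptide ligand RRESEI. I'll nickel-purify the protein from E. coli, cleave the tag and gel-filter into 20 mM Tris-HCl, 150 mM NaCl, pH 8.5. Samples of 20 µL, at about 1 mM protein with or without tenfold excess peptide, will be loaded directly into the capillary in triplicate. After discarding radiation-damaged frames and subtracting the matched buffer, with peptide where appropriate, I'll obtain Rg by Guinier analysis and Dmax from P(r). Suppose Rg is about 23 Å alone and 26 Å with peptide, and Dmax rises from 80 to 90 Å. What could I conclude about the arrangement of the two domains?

Suppose the conclusion that peptide pushes the domains apart proved wrong, despite matching triplicates, undamaged frames and good subtraction. The step those checks cannot examine is treating the scattering as that of isolated monomers. At 1 mM, this protein is about 21 mg/mL, with molecular centres roughly 120 Å apart, not much more than its 80–90 Å length. Gel filtration beforehand does not prevent reversible association in the capillary.

Interparticle effects are likely at this concentration. Repulsion suppresses low-angle intensity and lowers apparent Rg, while attraction raises it, and 150 mM salt removes neither excluded volume nor short-range contacts. Binding peptide could alter that balance. If a dimer had an Rg of roughly 33 Å, converting only about 15% of the protein mass into dimers would raise Rg from 23 to 26 Å with no change in domain arrangement. The Guinier plot could remain straight, and Dmax would rise too, so it offers no independent confirmation.

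The bound peptides themselves are a smaller concern. Two add about 8% to the mass, probably changing Rg by less than 1 Å.

The result would therefore show a peptide-dependent change in scattering, but could not distinguish domain opening from altered interactions between molecules. Both states should be measured from roughly 1 to 10 mg/mL, keeping free peptide constant and saturating, and extrapolated to zero concentration, or examined by SEC-SAXS with peptide in the running buffer for the bound state. A more extended average arrangement is supported only if the difference persists and I(0)/c confirms monomeric mass.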